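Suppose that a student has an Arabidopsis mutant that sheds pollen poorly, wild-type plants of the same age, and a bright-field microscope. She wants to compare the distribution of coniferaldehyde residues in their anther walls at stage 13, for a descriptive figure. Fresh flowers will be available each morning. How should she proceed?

The customary choice, phloroglucinol-HCl, is narrowly selective, and such tests undercount whenever the target includes forms they cannot recognise. Thus DNA markers for one livestock lineage of Staphylococcus aureus miss another animal lineage. Likewise, unstained anthers may still fluoresce with lignin, probably of altered composition, and open normally, shedding poorly because their pollen aborts.

The undercount requires a target broader than the test. Here there is none, because coniferaldehyde residues are just what phloroglucinol mainly detects.

She should use the ordinary stain. She can mount anthers from at least three plants per genotype in fresh reagent, photograph them promptly under identical lighting, and describe where the red-violet colour reveals these residues.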